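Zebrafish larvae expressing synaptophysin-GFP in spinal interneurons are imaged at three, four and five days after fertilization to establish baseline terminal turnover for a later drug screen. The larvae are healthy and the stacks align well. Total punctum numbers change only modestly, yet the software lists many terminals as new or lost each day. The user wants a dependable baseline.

Pairing puncta between days is customary, but it scores relocation as loss plus gain. Immature puncta, even large ones, can move, split and merge within minutes, so turnover is exaggerated despite size filters, probably most in younger larvae. Use the daily images only for net change, 100 × (D₂ − D₁)/D₁, where D is count/volume in the same region at fixed settings. Follow individual puncta in movies with stacks every 30 seconds for up to 30 minutes. This advice rests on limited mouse data, so use those movies to check how far your puncta travel.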